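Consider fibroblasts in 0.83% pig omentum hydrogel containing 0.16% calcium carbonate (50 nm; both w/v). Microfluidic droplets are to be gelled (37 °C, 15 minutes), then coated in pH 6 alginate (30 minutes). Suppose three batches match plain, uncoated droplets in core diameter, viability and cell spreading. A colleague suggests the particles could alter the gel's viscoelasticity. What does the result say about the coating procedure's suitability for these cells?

The result says that the coating procedure is suitable for these fibroblasts by the measures tested. It preserves core size and leaves the cells as viable and as able to spread as they are in plain droplets, consistently across three batches.

The comparison is useful because it covers the whole treatment. The coated cells have encountered the nanoparticles, half an hour at pH 6, the calcium released as the carbonate dissolves, and the alginate shell that this calcium crosslinks. The controls have encountered none of these. Substantial injury from any step should lower viability or leave cells rounded, while marked swelling or collapse of the matrix would alter the core diameter.

The colleague's suggestion would matter if the particles changed the gel enough to impair the cells. Calcium carbonate has a density of about 2.7 g/mL, so 1.6 mg/mL occupies only about 0.06% of the volume, far too little for appreciable ordinary filler reinforcement. That amount falls further as particles dissolve during coating. Particle surfaces or released calcium could still have some effect on how the matrix fibres assemble, but any such effect was already present in the droplets that were scored. Fibroblast spreading is itself sensitive to matrix stiffness and stress relaxation, and it was unchanged. Whatever mechanical difference exists was therefore too small to disturb the outcomes on which suitability is being judged, and rheology is not needed to interpret them.

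It is reasonable to proceed with 0.16% calcium carbonate in the 0.83% omentum gel, gelation for 15 minutes at 37 °C, and the 30-minute alginate coating as planned.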